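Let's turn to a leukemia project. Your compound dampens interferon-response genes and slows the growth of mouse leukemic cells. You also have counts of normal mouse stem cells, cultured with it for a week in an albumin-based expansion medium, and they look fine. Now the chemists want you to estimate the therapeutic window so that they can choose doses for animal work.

That window depends on normal cells really being spared. Albumin cultures drive differentiation and inflammatory cytokine secretion, and they can disguise a stem cell's reliance on background interferon signaling. Extending the dose curve may just extend your false reassurance.

First repeat the titration with matched cells in albumin-free polyvinyl alcohol medium, which is much less inflammatory. Plot absolute stem cell yield relative to each medium's own vehicle. If sensitivity appears, tell the chemists that the window may be narrower. Label each estimate with its medium, because neither establishes safety in animals.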